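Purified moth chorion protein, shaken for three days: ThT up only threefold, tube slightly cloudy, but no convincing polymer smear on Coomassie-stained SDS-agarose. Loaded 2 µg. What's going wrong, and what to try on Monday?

My best bet is that you can't see the polymer: 2 µg spread along a smear is too little for Coomassie in agarose. Blot it if you have an antibody, or load 10 to 20 µg.

Assembly may also be incomplete, or the cloudiness may be SDS-sensitive precipitate. Threefold ThT doesn't settle that, since some amyloids bind it weakly.

On Monday, spin an aliquot at 20,000 g for 30 minutes. Run total, supernatant and pellet on ordinary SDS-PAGE, with the pellet in 2% SDS both boiled and unboiled. Monomer appearing only after boiling means you have resistant polymer. If most protein stays soluble, raise the concentration and seed with 5% sonicated reaction. If the pellet dissolves unboiled, check by EM or AFM for SDS-sensitive fibrils before changing pH or salt. If even boiling releases little monomer, try the boiled pellet on agarose, since heat may break oversized aggregates into polymers that can enter.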